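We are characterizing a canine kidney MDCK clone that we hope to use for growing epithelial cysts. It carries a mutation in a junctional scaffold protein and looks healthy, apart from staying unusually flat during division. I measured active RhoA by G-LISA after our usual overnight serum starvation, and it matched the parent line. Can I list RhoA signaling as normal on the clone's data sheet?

The flat divisions stand out, because starvation depletes the G2 cells preparing to divide. Even fed cultures could average away a RhoA change confined to that phase. Keep serum constant and compare clone with parent in asynchronous, double-thymidine G1/S and G2 cultures. For G2, start near 9 µM RO-3306 for 16–20 hours, verify arrest in your dog cells by DNA content, and lyse immediately. Whether this mutation affects G2 is unknown, so complete three independent experiments and report each condition separately on the sheet.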